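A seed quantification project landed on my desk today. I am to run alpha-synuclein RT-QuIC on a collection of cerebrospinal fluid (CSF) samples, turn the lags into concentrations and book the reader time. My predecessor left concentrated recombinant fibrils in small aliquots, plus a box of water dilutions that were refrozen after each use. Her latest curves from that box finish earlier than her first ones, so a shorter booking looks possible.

Those early finishes may come from the box itself. Freezing and thawing can make fibrils in water more active, increasingly so over several cycles and especially at low concentration. If I trusted them, I could stop before slow samples rose and underestimate the rest. I will keep the box for practice and book at least the duration that fresh dilutions needed, with extra time for CSF.

For calibration, I will thaw an unused concentrated aliquot and dilute it into seed-negative CSF. Freezing has no obvious effect in that fluid, but CSF can either hasten or hinder seeding. I therefore need one identical spike in several donors' negative CSF, next to a fresh water spike, to see the direction and spread.

Then I will fit lag = a − b × log10(concentration) where it is linear and solve for each unknown, calling comparisons between donors approximate. Since the freezing evidence is limited, I will also run full series after zero, one and five cycles in both diluents, with unseeded wells, on three separate occasions.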